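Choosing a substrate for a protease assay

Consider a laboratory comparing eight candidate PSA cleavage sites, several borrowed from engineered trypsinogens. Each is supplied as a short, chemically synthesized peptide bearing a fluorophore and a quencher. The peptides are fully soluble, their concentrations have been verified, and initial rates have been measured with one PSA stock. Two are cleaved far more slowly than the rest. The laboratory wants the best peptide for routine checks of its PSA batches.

Rank the peptides by catalytic efficiency and set the two slow ones aside. Convert fluorescence to product concentration with a fully cleaved standard for each peptide, subtract the enzyme-free rate, and fit initial rate against substrate concentration. Well below Km, kcat/Km equals the initial rate divided by the product of the active enzyme and substrate concentrations. Choose an efficient substrate with a low, stable blank.

More caution is needed when sites are compared inside a secreted trypsin-family zymogen. There, the signal depends on cells making an activatable precursor. Replacing trypsinogen's acidic propeptide with the test site can depress both yield and activity per milligram, so a weak site should be retested with the propeptide restored upstream.

These substrates, however, are synthetic peptides of known concentration. No precursor has to be secreted or folded, and cleavage itself produces the fluorescence. Adding an acidic propeptide would correct nothing and would merely create different substrates. Because the winner will be used in the same form in which it was tested, the ordinary kinetic ranking answers the question.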